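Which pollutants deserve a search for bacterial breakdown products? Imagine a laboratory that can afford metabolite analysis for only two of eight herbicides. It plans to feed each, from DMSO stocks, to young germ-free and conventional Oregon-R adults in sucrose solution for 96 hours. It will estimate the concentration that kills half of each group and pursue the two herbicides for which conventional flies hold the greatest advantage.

The usual approach is to carry over the DMSO level established for conventional flies, but this can create the very advantage being sought. At 2.5%, DMSO alone causes significant mortality in these germ-free adults and not in conventional ones. The germ-free lethal concentrations then come out too low, and a herbicide that bacteria never touch may make the shortlist. Parallel controls reveal this only once the whole dose series is compromised.

Design the screen around 0.25% DMSO in both groups. Prepare each dose as a 400× stock and use 125 µL per 50 mL of feeding solution. Because even this level is not guaranteed harmless, first keep three vials of each group on each of 0%, 0.25% and the customary level for 96 hours. Do the same for any recolonized flies intended for follow-up work. Verify that flies fare well without solvent, and let the least tolerant group determine the common level.

Include vehicle and solvent-free controls in the screen, and fit each dose-response curve using that group's vehicle mortality as its baseline. Choose the two herbicides from those fits.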